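A test modelled on typical cases makes its mistakes among the atypical ones. Whatever passes then looks more uniform than the real population, and seems to vindicate the test.

Consider mapping drug binding sites with a light-activated copy of the drug, which tags nearby protein. Sites are often accepted only if excess ordinary drug prevents tagging. With weak, greasy drugs, a real site can fail, possibly because the copy binds more tightly. Only independent evidence, such as a structure, reveals the omission.

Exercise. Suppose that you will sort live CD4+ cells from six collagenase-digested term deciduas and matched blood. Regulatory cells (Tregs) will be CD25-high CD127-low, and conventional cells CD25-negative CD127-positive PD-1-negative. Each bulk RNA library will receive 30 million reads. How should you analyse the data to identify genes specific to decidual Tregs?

Solution. Low CD127 is an entry requirement, like prevention of tagging, and decidual Tregs that express CD127 correspond to the missed sites. The conventional gate is also narrow, favouring resting cells. Activation genes common to both lineages could therefore appear Treg-specific. Unlike a rejected binding site, a discarded cell cannot be reconsidered during analysis, so the sort must change.

Collect decidual Tregs as CD25-high CD26-low, regardless of CD127. Collect conventional cells as CD25-low/intermediate, leaving a gap between gates. Include PD-1-high cells, since those lacking FOXP3 are probably conventional effectors. Blood keeps its CD25/CD127 gates.

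Findings across laboratories are mixed, so fix identically digested aliquots and stain for the Treg markers FOXP3 and Helios. For each candidate gate, calculate the share of its cells that are double-positive and the share of all double-positive cells captured. Then compare the validated fractions within donors, allowing for contaminating transcripts.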